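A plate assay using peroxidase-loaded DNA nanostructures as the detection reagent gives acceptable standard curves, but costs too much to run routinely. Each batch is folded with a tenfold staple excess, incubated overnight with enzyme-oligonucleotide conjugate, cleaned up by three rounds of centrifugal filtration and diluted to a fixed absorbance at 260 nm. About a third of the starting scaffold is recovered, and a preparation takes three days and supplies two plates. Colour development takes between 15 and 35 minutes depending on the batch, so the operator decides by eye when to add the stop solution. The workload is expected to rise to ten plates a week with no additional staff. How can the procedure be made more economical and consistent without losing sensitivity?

Make one large batch monthly and dose it by activity, since A260 measures DNA rather than working enzyme.

- Reduce the staple excess to three- to fivefold, checking folding by gel.
- Remove staples before loading by PEG precipitation (7.5% PEG 8000, 250 mM NaCl, with magnesium). Recovery is usually much better, and less conjugate is wasted.
- Load with about twofold conjugate per handle, then clean up once by size exclusion.
- Dilute each batch to match a reference lot's activity, then fix the development time and temperature.
- Freeze single-use aliquots with trehalose and BSA, after a freeze-thaw trial.

Compare blanks and detection limits against the current method before switching, and test greater dilutions too. If ordinary poly-HRP matches the sensitivity, buying that would eliminate the preparation altogether.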